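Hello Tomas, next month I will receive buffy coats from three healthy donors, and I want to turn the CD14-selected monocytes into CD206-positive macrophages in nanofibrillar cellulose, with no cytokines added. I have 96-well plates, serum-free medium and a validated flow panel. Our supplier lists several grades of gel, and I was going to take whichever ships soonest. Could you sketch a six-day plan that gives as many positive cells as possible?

The natural first choice is the stock anionic gel, but it is normally carboxylated and could cost you half your positive cells. Wait for phosphorylated fibrils, with which you can expect around four cells in five to express CD206. Sulfated and unmodified grades do worse than carboxylated ones, so neither charge nor stiffness is a sufficient guide.

Ask for 0.5% gel with roughly 0.84 mmol/g phosphate, and sterilize it at 121°C for 15 minutes. To preserve its concentration, stir just 100 µL of 10× PBS into 1.9 mL, followed by 100 µL of concentrated cells, using a positive-displacement pipette. Place 40–50 µL in each well and make it up to 200 µL with MammoCult plus 10% proliferation supplement, glutamine, antimicrobials and 4 µg/mL heparin. Supply 100 µL more on day three.

On day six, read viability, positive fraction and intensity beside each donor's untreated and M-CSF/IL-4 controls. Treat this run as a check of your batch, because support for the approach is still slim. The cells may also differ from classic M2a macrophages.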